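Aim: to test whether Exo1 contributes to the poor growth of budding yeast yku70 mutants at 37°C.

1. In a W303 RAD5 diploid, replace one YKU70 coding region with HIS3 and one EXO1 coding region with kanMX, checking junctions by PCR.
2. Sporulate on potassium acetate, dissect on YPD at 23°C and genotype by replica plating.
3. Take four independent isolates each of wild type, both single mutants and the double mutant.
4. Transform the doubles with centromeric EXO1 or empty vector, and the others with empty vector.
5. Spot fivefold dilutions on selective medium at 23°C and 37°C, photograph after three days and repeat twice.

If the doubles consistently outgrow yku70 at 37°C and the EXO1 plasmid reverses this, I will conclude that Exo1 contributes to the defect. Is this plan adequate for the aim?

Without Ku, yeast telomeres are short and poorly protected, and high temperature promotes resection that triggers checkpoint arrest. Exo1 is a plausible nuclease for that process, so the question is whether the assay allows enough growth for its removal to show.

Arrest may take several divisions to develop, which could let yku70 cells form a faint patch. At roughly two to three hours per doubling, however, three days allows well over the twenty or so doublings needed for a substantial colony. Cells arresting after five to ten divisions would produce only tens to about a thousand descendants. Dense spots may saturate, but a typical series of five or six fivefold dilutions spans roughly 600-fold to 3,000-fold, leaving the dilute spots informative.

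Progressive telomere shortening or selection of suppressors could distort the comparison before spotting. The heterozygous diploid retains functional Ku, though, and germination at 23°C imposes little selection for heat tolerance. Colony growth and transformation add roughly fifty generations, allowing telomeres to approach their short steady state, while telomerase remains present to sustain them. Rare heat-tolerant survivors would appear as scattered colonies and would hardly explain uniform improvement across four isolates.

Plasmid behaviour is another possible concern. Centromeric plasmids are lost at roughly a few percent per division or less, but selection stops those cells from taking over. Their low copy number makes severe Exo1 overexpression unlikely, and general toxicity should be apparent at 23°C. Every strain carries a vector and grows on selective medium, so the comparison is matched. The exo1 single mutant would reveal any general growth advantage, and the RAD5 background removes a relevant repair defect.

The plan should go ahead as written. If the doubles outgrow yku70 at 37°C and EXO1 restores the sensitivity, the risk of wrongly attributing the effect is low. Confidence is high because the intended conclusion claims only that Exo1 contributes, which requires neither complete rescue nor direct proof of telomere resection.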